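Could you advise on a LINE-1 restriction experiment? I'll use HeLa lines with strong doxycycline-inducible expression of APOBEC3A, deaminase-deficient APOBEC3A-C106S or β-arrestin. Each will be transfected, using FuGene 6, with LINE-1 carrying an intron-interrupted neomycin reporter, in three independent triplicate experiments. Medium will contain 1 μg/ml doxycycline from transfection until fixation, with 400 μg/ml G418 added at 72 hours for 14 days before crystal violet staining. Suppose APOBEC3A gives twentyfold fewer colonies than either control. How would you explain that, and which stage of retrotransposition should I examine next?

A colony in this assay requires two things: a LINE-1 copy must be spliced, reverse transcribed and integrated to activate neo, and that cell must then survive and divide for two weeks. Anything that impairs growth lowers the count just as restriction does.

That matters here because APOBEC3A enters the nucleus and deaminates genomic DNA, and strong expression causes DNA breaks, cell cycle arrest and death. You would be inducing it in essentially every cell for 17 days. Losing only about 16% of the population per day relative to controls would compound to roughly twentyfold, although colony counts will not follow that arithmetic exactly. Neither control shares this burden, since C106S lacks the activity that damages DNA and β-arrestin never had it.

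Your result could therefore be largely or entirely toxicity. APOBEC3A may also restrict LINE-1, but these counts cannot tell you by how much, and I would not choose a stage to examine yet.

First, transfect all three lines with a plain neomycin resistance plasmid under the identical doxycycline and G418 schedule, and measure plating efficiency with and without doxycycline. Then lower the induction, and limit it to the first 72 hours, until control colonies are largely preserved. If LINE-1 colonies still fall substantially after normalisation to that control, examine target-primed reverse transcription, where single-stranded cDNA is exposed to deamination.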